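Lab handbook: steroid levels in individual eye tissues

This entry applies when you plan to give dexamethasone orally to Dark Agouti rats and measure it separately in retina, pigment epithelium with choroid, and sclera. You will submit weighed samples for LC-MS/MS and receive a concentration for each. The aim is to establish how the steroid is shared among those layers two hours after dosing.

1. In three dosed rats, fix one eye as below and dissect the other fresh. Compare whole posterior weights and drug amounts, and assay the formalin, because fixation lowers dexamethasone readings (around 30% in pigmented rats).
2. Immerse study eyes in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. This gives nearly clean retina, whereas unfixed dissection seems to leave more pigment.
3. Separate the layers and pick dark flecks off the retina, since they carry neighboring tissue's drug.
4. Report retinal levels as approximate, quoting the bias from step 1.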